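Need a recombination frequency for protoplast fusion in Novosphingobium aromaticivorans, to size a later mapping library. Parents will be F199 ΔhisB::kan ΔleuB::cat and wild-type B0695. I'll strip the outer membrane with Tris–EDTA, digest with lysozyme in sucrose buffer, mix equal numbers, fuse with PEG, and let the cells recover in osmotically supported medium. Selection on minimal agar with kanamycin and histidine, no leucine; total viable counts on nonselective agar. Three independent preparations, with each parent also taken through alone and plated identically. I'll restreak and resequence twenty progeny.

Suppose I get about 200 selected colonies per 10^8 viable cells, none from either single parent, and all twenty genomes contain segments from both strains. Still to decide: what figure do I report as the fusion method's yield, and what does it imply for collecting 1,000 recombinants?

Your selection should recover cells carrying the kanamycin marker and a working leuB. A deletion won't revert, the single-parent plates make spontaneous resistance unlikely, and mosaic genomes from restreaked colonies exclude simple cross-feeding. I'd believe these are recombinants.

What those checks can't show is how the DNA moved. Any transfer requiring both parents gives empty single-parent plates and mixed genomes. F199 carries large plasmids, including pNL1 with conjugation genes, and conjugative elements can mobilise chromosomal DNA. Your parents are concentrated together and then recover together, and many cells may remain intact or regenerate, so they have an opportunity to mate. Only about two events per million cells would explain your entire yield, which is plausible for chromosomal conjugation. Productive fusion, meanwhile, is difficult in bacteria with two membranes. Mating could therefore account for much or all of the result.

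Report 2 × 10^-6 selected recombinants per recovered viable cell for the whole procedure, but don't call it a fusion yield yet. Run intact mixed parents without EDTA, lysozyme or PEG, at matched density and recovery time, alongside treated mixtures without PEG. A DNase arm would check for uptake of released DNA. Only a clear excess over these controls supports a contribution from fusion.

At the observed rate, 1,000 colonies requires about 5 × 10^8 viable cells, and I'd plan for roughly 10^9, keeping recovery short to limit siblings. If plain mixing performs as well, build the library that way and skip the protoplasts.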